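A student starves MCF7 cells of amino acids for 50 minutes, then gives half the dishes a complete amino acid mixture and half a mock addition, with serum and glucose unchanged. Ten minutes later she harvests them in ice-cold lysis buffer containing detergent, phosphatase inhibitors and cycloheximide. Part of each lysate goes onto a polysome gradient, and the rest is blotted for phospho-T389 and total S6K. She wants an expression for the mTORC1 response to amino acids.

The phospho-T389 band scales with S6K loaded times the fraction phosphorylated, so dividing by total S6K gives a ratio R proportional to that fraction. R depends on both amino acid supply and the restraints on mTORC1. When living cells are incubated with cycloheximide, both can change, because the inhibitory GATOR1 subunit NPRL2 can decay without replacement. Here the drug arrives only at cold lysis, so NPRL2 synthesis was never blocked during stimulation. Only the amino acid addition distinguishes the dishes, and the usual expression follows: fold response = R(refed)/R(mock).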